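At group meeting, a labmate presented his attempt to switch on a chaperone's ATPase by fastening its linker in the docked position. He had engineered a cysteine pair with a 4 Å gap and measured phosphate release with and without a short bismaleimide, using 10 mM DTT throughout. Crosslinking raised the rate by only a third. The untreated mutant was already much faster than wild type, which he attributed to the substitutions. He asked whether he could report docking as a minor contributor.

That fast control is just what a self-locking mutant would produce. Neighboring thiols can form a disulfide that fastens the linker and may withstand ordinary reducing buffer. If rates add and both fastenings work equally well, a half-oxidized control limits the visible stimulation to twofold, however large the real effect.

Before reporting anything, he needs to find conditions that release the control. I would put wild type and both mutant preparations through fresh DTT at 0, 10, 25, 50, 100 and 150 mM. The crosslinked preparation stays fastened, so it reveals any nonspecific harm from DTT. Slowing unique to the untreated preparation points to a disulfide.

He should divide the untreated rate by the crosslinked rate and use the least DTT and time that make this ratio level off at a low value. Both ATPase reactions must retain that concentration to prevent relocking. If they cannot, a single-cysteine version provides the baseline. The precedent is only one helicase, so I would verify reduction by mass spectrometry after acid quenching and denaturing alkylation.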